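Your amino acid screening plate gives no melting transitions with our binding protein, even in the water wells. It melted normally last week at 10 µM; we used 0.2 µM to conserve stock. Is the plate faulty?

The plate is probably fine. At 0.2 µM you have fifty times less protein than last week, which is normally too little for a dye-based melt to show above background. Losing the transition in the water wells too points to the protein concentration rather than the amino acids.

To confirm this, run 10, 5, 2 and 1 µM protein in duplicate in ordinary PCR wells, alongside a no-protein control, using last week's buffer, dye concentration and settings. If 10 µM melts normally, repeat the screen at the lowest concentration that gives a clear derivative peak, often 2 to 5 µM. Use a fresh plate, as the heated one can't be reused.

If 10 µM also fails, make a fresh dye dilution (5× final is usual for SYPRO Orange) and check the detection channel. Then try another protein aliquot, since high starting fluorescence with no transition suggests it has unfolded or aggregated. I'd only suspect the plate if the same mix melts in your own plasticware but not in its water wells, in which case send us the lot number and raw curves.

To conserve stock, reduce the volume as far as the plate format and instrument allow. For a 35 kDa protein, 96 wells of 10 µL at 3 µM take only about 100 µg.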